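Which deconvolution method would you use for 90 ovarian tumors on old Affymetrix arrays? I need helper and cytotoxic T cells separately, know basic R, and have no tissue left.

I would use CIBERSORTx with the LM22 signature. LM22 was built from Affymetrix data and separates CD8 from CD4 subsets, and the tool runs through a website, with free registration for academic use.

1. Normalize the CEL files together using rma() in affy, or oligo for Gene ST arrays. Check a PCA plot for outliers and scan date effects.

2. Map probes to gene symbols, keeping the probe set with the highest mean per gene. Check LM22 coverage, which is good on U133A and U133 Plus 2.0 but poorer on earlier chips.

3. Undo the log transformation with 2^x and export a tab-delimited file with gene symbols in the first column.

4. Run Impute Cell Fractions with B-mode batch correction, quantile normalization enabled and 1,000 permutations. Choose absolute mode to compare infiltration between tumors, since relative mode gives only shares of the immune compartment.

5. Use the CD8 estimate for cytotoxic cells. For helpers, sum naive CD4, resting and activated memory CD4, and follicular helper cells, keeping Tregs separate. The sum is generally steadier than its parts.

6. Flag samples with a deconvolution p-value above 0.05, and check your conclusions with and without them. Simply dropping them tends to remove the cold tumors.

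As a cross-check, run MCP-counter in R on the log2 data. It works well on arrays and would be my choice if total T cells and CD8 scores were enough, but it has no CD4 score. If the data cannot be uploaded, xCell runs locally and covers both populations, although it gives enrichment scores rather than fractions. EPIC and quanTIseq were designed around RNA-seq, so they are less natural choices here.

Expect the helper estimate to be the weaker one, and don't validate it against CD4 expression alone, because macrophages also express that gene. With no tissue to stain, your best support is replication in an independent cohort, and the Bioconductor package curatedOvarianData provides several with clinical annotation.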